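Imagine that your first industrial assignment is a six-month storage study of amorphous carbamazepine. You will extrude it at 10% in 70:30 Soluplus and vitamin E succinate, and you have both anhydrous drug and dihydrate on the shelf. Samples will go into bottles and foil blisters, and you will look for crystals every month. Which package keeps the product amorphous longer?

Before you can answer that, you need strands with no crystals on day zero. Leftover crystals can seed growth, and you might blame the bottle for a manufacturing fault.

Your instinct will be to mix the powders and extrude. But anhydrous form III leaves traces even when kneaded into a 140 °C melt, and people who work with the dihydrate find that it loses its advantage when fed together with the polymer. Knead that dihydrate into polymer that is already molten, though, and it is amorphous in about a minute at 60 °C. Perhaps losing water briefly disorders the drug, and a waiting melt captures it.

So melt the carrier at 140 °C, set the drug port and everything after it to 60 °C, and add slurry-made dihydrate from a second feeder directly before a 90° kneading element, at 200 rpm. That works on an 18 mm machine. Allow for roughly sevenfold torque compared with running hot. Record water content and degradation, inspect the strands under polarized light, and package only those that start free of crystals.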